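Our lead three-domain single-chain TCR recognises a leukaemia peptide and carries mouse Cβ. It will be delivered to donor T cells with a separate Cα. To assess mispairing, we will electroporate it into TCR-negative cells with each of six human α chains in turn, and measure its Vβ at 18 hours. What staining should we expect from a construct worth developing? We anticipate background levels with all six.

Review: This prediction concerns selectivity, yet the experiment gives the molecules nothing to select between. Components deprived of their preferred partners accumulate in second-best complexes, so the yield says little about what would form with everyone present.

The missing partners here are full-length β, which ordinarily ties up α, and Cα, which ordinarily occupies the single-chain receptor. I therefore expect most or all six samples to stain, some at up to half the level obtained with Cα. The authors would conclude that their lead is unusable, when a good construct can give the same result.

Rescue by an unaccompanied α should not be grounds for rejection. Please repeat each sample with a nonparental β from a different Vβ family. Expect a substantial fall, perhaps fivefold and sometimes to background, although what remains for this lead has to be measured.

Please also introduce a CDR3α point mutation that abolishes multimer binding while sparing surface expression with Cα. Coexpress this mutant with the intact parental α, then add β and Cα. Any recovered binding means that the outside Vα has displaced the construct's own. Recovery that persists under competition is the finding that should weigh against the lead. Even if none appears, repeat the test in primary T cells, using mutant plus Cα as background, because they can reveal replacement that a cell line misses.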